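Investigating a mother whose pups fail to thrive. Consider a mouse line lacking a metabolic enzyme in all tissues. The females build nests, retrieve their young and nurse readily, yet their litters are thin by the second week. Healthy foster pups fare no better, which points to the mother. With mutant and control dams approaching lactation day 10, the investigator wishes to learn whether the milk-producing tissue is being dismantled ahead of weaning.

The most consequential decision is which glands to collect. A mouse's five pairs develop under different signals and need not regress together. The customary inguinal #4 gland can display normal involution markers while the same animal's thoracic #3 gland has lost much of its secretory tissue.

Begin by recording suckled teats and pup deaths and photographing every pair. Take #3 and #4 from each dam, plus any abnormal gland and its control equivalent. Weigh them, fix one side and freeze the other, always keeping positions apart.

Assess alveolar abundance, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein in both. Compare like positions across genotypes, with dams as replicates. Involution is present where alveoli are lost, pSTAT3 and cell death increase, and pSTAT5 declines. A normal #4 does not overrule such a finding in #3.

An affected gland calls for two checks. Suckling records help reveal abandonment, and virgin and late-pregnant samples reveal failed development. Regional involution of this kind is known from one mutant line, and its frequency and mechanism remain unsettled, so each new line needs both positions examined.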